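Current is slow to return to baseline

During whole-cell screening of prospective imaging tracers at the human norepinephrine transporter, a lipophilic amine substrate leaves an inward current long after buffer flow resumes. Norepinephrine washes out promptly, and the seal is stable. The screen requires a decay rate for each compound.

Amine that diffused into the cell may be leaking out and rebinding. Run the whole screen at external pH 5.5 to limit entry. Because buffer washout can stay slow even there, end each nearly saturating pulse by switching directly into saturating blocker at pH 5.5 within 100 ms. Compare exponential fits with identically treated norepinephrine. The lag may disappear entirely, indicating rebinding. Only a remaining lag supports slow transporter kinetics. Results differ among labs, and this remedy comes from the serotonin transporter, so confirm acid tolerance and blocker speed using norepinephrine.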